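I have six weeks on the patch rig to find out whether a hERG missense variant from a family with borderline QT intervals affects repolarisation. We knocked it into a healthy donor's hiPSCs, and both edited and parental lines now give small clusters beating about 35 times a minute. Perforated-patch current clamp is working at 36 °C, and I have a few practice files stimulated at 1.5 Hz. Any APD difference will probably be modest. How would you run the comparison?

Give spontaneous APD90 the same standing as paced APD90. Declare both beforehand and correct for two tests, for example by testing each at 0.025.

Pacing equalises rate, but it can also erase your effect. Channels that deactivate faster supply less outward current in late diastole, so natural beats launch from a more positive voltage. That probably changes the availability of other channels, and an earlier, stimulated beat misses the change.

1. Begin each cluster with 1–2 minutes of steady, unstimulated beating and zero holding current.
2. Drive it at 1 Hz with 3 ms pipette pulses at 1.2–1.3 times threshold, allowing about a minute for APD to settle. If natural beats break through, use the lowest rate that controls both lines.
3. Step down towards 0.2 Hz as far as intrinsic beating allows, then try 2, 3 and 4 Hz. Report each line's captured fraction at every rate. Base the paced comparison near 1 Hz and below, because faster trains drop the clusters with the longest action potentials.
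4. Average ten or more consecutive stable beats in every condition, including spontaneous beating. Extract APD20, APD50, APD90, cycle length, amplitude and maximum upstroke velocity.
5. Read both the most negative diastolic voltage and the take-off potential, immediately before the upstroke or stimulus. The first can match while the second differs.

Should only spontaneous APD differ, examine cycle length. Rate is an unlikely cause if the longer-APD line beats at least as fast. Otherwise, compare clusters with overlapping cycle lengths. Test any correction formula on your paced data, as it may overcorrect.

Finally, look for slower upstrokes, longer APD20 and a depolarised take-off that pacing abolishes. Corroborate that pattern with hERG deactivation kinetics, even if current densities match, and with monolayer field potentials at about 0.8 Hz.

Support for this mechanism is narrow, and pacing does not always conceal a difference. Your two endpoints will show whether it does here.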